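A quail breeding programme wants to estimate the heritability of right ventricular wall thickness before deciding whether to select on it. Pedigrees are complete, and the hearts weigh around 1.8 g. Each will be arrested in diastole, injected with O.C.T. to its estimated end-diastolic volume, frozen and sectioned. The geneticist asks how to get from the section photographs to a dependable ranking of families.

The end-diastolic fill threatens the ranking. Heritability depends on thickness, and thickness requires an intact wall. Freezing probably expands the medium while stiffening the muscle, and even one stroke volume can tear the right ventricle. Discarding torn hearts could then bias family averages.

Therefore, predict stroke volume as 0.175 × M^1.05 mL from heart mass M in grams, and give each ventricle half. Here that is 0.16 mL, roughly a third of the planned amount. This fraction is only lightly tested, so check frozen spares for splits before applying it to every family.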